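Dear student,

Biochemists follow NADH consumption to learn how active complex I, a respiratory enzyme, is. When it is purified from Yarrowia yeast, another NADH-consuming enzyme can tag along in varying amounts, and an inactive mutant then seems to work.

Cell biologists weigh single cells in liquid to follow biosynthesis. Early in mitosis, swelling can add to the apparent growth, possibly because ions enter. Neither instrument can tell its intended signal from a second source.

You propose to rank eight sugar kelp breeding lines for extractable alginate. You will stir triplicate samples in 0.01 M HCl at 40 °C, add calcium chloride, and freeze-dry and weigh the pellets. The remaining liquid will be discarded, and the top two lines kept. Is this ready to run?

Your ranking also trusts an indiscriminate measurement, and those exaggerate most when the target is scarce. Your balance is their instrument, and whatever else precipitates is their stray enzyme or swelling. Since your acid frees little alginate, you could end up breeding for something else entirely.

So please revise it. These pellets can be mostly non-alginate, carrying more fucose than mannuronic acid. The evidence is slim, but weight may overstate alginate tenfold or more. Unlike the cell biologists, you have no inhibitor to switch off the excess, so you must measure composition.

Keep the liquid and precipitate it with ethanol, because calcium can leave alginate behind. Hydrolyse both solids and quantify fucose, mannuronic acid and guluronic acid, correcting for recovery with a known alginate. Rank the lines by the two acids' combined mass, times 0.907, per gram of dry kelp.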